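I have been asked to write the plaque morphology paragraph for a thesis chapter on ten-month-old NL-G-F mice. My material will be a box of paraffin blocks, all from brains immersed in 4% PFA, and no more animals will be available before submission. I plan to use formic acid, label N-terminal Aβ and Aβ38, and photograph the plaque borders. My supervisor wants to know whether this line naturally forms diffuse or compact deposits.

Plaque borders in these sections depend on the fixative. PFA gives NL-G-F plaques a diffuse halo with both my labels, whereas Bouin's or Davidson's gives compact outlines. Which is native remains unknown, so my blocks can't answer my supervisor's question. When mice become available, I'll fix one hemisphere in PFA and the other in Bouin's, then process and image them alike. Even that will only test dependence on fixation, and native shape will need independent evidence. For now, I'll describe any halo as "seen after PFA fixation" and won't call the deposits naturally diffuse.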